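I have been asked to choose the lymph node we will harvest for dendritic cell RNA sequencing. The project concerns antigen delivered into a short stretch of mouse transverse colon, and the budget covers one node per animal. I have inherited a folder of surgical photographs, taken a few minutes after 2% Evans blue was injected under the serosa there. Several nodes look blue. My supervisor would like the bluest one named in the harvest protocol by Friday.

These pictures arise when dye enters lymphatics from whatever tissue it has reached. At 2%, Evans blue spreads along the gut, vessels and nodes, as does Chicago blue. The bluest node might therefore serve neighboring bowel, and we could spend the budget on cells that never met our antigen.

I need to remap with black Chinese calligraphy ink, such as AMI, which stays local yet reaches the node in seconds. Our India ink is no shortcut, because it sits in the wall without visibly draining, just like graphite. That ranking is qualitative and covers one brand of each ink, so I will try my bottle undiluted in the ileum first. I want a compact deposit and a dark vessel and node within a minute.

Then, with the mouse anesthetized and the camera running, I will place 10 µl under the colonic serosa, trace the vessel and photograph at one minute. I expect the smaller colonic node. Before committing to sequencing, I will inject fluorescent antigen there in other mice and check each node separately for labeled dendritic cells at 24 hours.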